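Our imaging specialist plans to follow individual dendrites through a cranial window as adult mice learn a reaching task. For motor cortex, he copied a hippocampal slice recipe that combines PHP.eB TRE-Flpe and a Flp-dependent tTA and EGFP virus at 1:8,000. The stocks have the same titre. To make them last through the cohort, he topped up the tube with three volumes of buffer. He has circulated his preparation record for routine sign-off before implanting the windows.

I would remake this tube before any surgery, because it risks leaving the windows nearly empty. The Flpe driver has to leak enough recombinase to start the amplifier's feedback, and the dose required is specific to the cell type. Cortex starts near 1:300, over twenty-five times his proportion of driver, while Purkinje cells need still more, around 1:30. The buffer compounds the shortage. Activation depends nonlinearly on genomes per cell, so a fourfold dilution can cost far more than a fourfold loss of labelled neurons.

He should add 1 µl of hundredfold-diluted driver and 1 µl of twofold-diluted constitutive red marker to 3 µl of neat amplifier. Alongside this 1:300 mixture, he should run replicate injections at 1:100 and 1:1,000, altering nothing except the driver.

After injecting roughly 250 nl and waiting three weeks, he can count EGFP neurons among marker-positive ones and select the ratio that resolves single arbors beside the injection centre. He should also monitor cell health during training, since prolonged tTA and Flpe expression may be toxic.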